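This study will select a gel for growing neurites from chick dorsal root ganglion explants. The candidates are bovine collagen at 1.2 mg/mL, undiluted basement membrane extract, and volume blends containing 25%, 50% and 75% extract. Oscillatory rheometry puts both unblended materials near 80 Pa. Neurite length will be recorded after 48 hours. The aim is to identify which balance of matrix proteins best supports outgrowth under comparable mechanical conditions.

The analysis will not assign 80 Pa to the blends. Combining the solutions lowers the concentration of both networks, and collagen at half strength retains only about a quarter to an eighth of its modulus. Extract may further weaken fibril connections. We therefore anticipate preserved G′ at 25% extract and values below both unblended gels at 50% and 75%. This expectation has a small evidence base, and our collagen source, concentration and extract lot may shift it.

1. Each blend will be labelled with its final collagen content, which is 0.90, 0.60 or 0.30 mg/mL.

2. Separate dilution series will provide log-log slopes of modulus against concentration, a for collagen and b for extract. These define the dilution-only reference G′(f) = Gc(1−f)^a + Ge·f^b, with f the extract fraction and Gc and Ge the unblended moduli. Placeholder slopes of two predict 40 Pa for equal parts. The reference is unvalidated and may predict a loss at 25% that does not occur.

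3. Direct measurement will decide which gels are comparable. At least three preparations of each, from a single extract lot, will polymerise on the rheometer at 37 °C for 30 minutes before testing at 1 Hz and 1% strain. Exceeding the reference will suggest reinforcement, while falling short will suggest interference.

4. Confocal reflection images will be scored for fibril length and branching. Collagen diluted equally with buffer will help distinguish simple thinning from disruption by extract. No fibrils are expected in extract alone.

5. Outgrowth in any softened gel will be reported as confounded by simultaneous changes in ligands, stiffness and connectivity. Before crediting protein balance, we will rebuild the blends from concentrated collagen at one final concentration and repeat the rheometry, since extract could then increase stiffness.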